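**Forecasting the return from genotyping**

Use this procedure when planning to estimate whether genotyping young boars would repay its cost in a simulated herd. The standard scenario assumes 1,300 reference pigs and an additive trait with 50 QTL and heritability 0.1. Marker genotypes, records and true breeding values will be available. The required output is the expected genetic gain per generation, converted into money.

A forecast based only on GBLUP will understate the attainable gain, because a tuned random forest is more accurate at about 50 QTL, especially with few, noisy records.

1. Confirm the QTL count, since that lead disappears by 100.
2. Tune a forest on a separate replicate to avoid inflating its accuracy.
3. Fit both models to the same remaining replicates for a fair comparison, and correlate predictions with next-generation true values.
4. Calculate gain as selection intensity × accuracy × genetic standard deviation, averaged over both sexes, and base the budget on the more accurate model.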